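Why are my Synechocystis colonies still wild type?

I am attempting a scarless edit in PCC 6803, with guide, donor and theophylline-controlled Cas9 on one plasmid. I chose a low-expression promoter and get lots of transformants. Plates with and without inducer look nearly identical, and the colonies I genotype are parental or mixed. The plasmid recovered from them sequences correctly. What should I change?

Such plates typically arise when induced cutting is too feeble to clear some twenty chromosome copies. Minimizing expression protects transformants but sacrifices editing, which is reportedly why PconII disappoints. Combine a strong promoter with a tight switch by using Ptrc, its 5′ UTR, the constant region and riboswitch B. Avoid C, which leaks despite its low output. Select without inducer, then expect heavy killing and edited survivors on 0.25 mM theophylline. If killing stays slight, redesign the guide. Build in PnrsB driving LVA-tagged MazF so that you can remove the plasmid on nickel.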